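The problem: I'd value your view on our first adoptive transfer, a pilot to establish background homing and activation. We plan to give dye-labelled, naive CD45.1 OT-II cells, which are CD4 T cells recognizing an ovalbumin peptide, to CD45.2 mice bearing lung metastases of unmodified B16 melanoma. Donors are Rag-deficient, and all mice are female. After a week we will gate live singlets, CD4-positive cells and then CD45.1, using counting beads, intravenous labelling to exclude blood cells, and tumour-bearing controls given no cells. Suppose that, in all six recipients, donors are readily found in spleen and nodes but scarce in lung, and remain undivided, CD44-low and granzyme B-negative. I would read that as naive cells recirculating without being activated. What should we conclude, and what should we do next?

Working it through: Unmodified B16 has no ovalbumin, so these cells have nothing to recognize, and naive T cells normally circulate through spleen and nodes while largely staying out of lung tissue. The proposed reading fits, but I should see whether anything else would produce the same picture.

Could the donors have been rejected or failed to engraft? They are readily found in all six recipients, and using only females removes male antigen mismatch. Could they be misidentified host cells? The controls given no cells define that background. Rag deficiency also essentially excludes second receptors that might recognize tumour antigens.

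Could I be missing activated cells? The gate uses CD45.1 rather than the dye, so cells that had divided until they were unlabelled would still be counted. Granzyme B negativity alone says little about CD4 cells, but undiluted dye together with low CD44 after a week is persuasive.

The lung does differ from lymphoid organs in its handling. It usually needs digestion, which can lose cells or, with some enzymes, trim CD4, and beads do not correct for that. However, serious CD4 loss would be obvious in the host cells on the same plots. A hidden activated lung population would also normally be preceded by priming in nodes, where there is no sign of it. Imperfect recovery might lower the exact count, but is unlikely to change the interpretation. Intravenous labelling properly removes the cells merely passing through lung vessels, so a small remainder is what I should expect.

None of these alternatives holds up well. I am confident that the donors survive, distribute like naive recirculating cells and show no detectable activation at one week without their antigen. That is the background the pilot was meant to establish, and it says nothing yet about whether the tumour excludes or suppresses responding cells.

The next step is to go ahead with the same transfer and readout in mice bearing ovalbumin-expressing B16, with unmodified B16 as the concurrent comparison.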